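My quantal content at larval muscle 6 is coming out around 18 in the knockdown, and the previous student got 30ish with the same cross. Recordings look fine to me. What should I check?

First check whether your EJPs are smaller or your minis are bigger than the previous student's, since quantal content is just their ratio.

If the EJPs are smaller, suspect the saline. Release rises steeply with calcium, so a small error, or damp calcium chloride, could explain the whole gap. Make it fresh from a 1 M solution and match their magnesium, which is 20 mM in HL3 but 4 mM in HL3.1. Next, check that you recruit both motor axons by raising the stimulus until the EJP steps up twice, then working comfortably above that.

If the minis are bigger, you may be missing small events in the noise or counting doublets. If both amplitudes match, they probably corrected for nonlinear summation, which can turn 18 into nearly 30. Running a few of their raw files through your analysis is the quickest test and needs no larvae.

Then record driver controls alongside the knockdown in the same segment, accepting muscles more negative than -60 mV with input resistance above 5 megaohms. If controls are also low, the cause is probably technical. If only the knockdown differs, check rearing temperature, since GAL4 is stronger when warmer, and verify the stocks. Should the gap persist, trust the comparison with your own same-day controls.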